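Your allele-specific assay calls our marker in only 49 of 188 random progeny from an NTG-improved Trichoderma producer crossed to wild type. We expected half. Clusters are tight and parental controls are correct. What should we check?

My best bet is that marker-bearing progeny are being lost before genotyping, because the marker is linked to a harmful NTG mutation or slows growth itself. At 26%, this is well beyond chance, and your controls make assay failure unlikely. With a mutagenized parent, half is not a safe expectation, since even random picking samples only the survivors.

Start by typing your existing DNAs for mating type, a few unlinked parental SNPs and one SNP on each side of the marker. Mating type can be skewed in such crosses too, so do not rely on it alone as a control. Then work through these causes, likeliest first:

- Selection against the region would skew the flanking SNPs while unlinked ones stay near half. Plate fresh ascospores thinly, record germination, and isolate germlings under the microscope, keeping slow ones for an extra week. If late colonies are rich in the marker, picking was the problem. If carriers never grow, backcross a healthy carrier to wild type.
- Wild-type carryover would skew every locus and give many isolates identical to that parent. Collect only ascospores shot onto the lid, before conidia spread, and single-spore each isolate.
- A chromosome rearrangement between the parents can kill some progeny and leave others with both alleles. Look for poor germination and heterozygous calls, and check that a 1:1 mix of parental DNAs is not called wild type. Backcrossing a carrier that gives good spore viability is the remedy.
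- A mixed or heterokaryotic producer stock would give about a quarter if only half its nuclei carried the marker. The flanking SNPs would then segregate normally. Test ten single-conidium isolates from the culture actually crossed, especially if your control DNA came from another stock, and recross a pure one.

Check too that the progeny came from several fruiting bodies, since each ascus holds 16 spores but only four meiotic products, and duplicates can exaggerate a skew.

If it remains unclear, dissect 10 to 20 asci to see whether the dead spores are the missing carriers. If you only need strains with the marker, your 49 are usable once purified and retyped. For more from this cross, plan from your measured frequency, allowing about four isolates per carrier on average, or five to six for a margin.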